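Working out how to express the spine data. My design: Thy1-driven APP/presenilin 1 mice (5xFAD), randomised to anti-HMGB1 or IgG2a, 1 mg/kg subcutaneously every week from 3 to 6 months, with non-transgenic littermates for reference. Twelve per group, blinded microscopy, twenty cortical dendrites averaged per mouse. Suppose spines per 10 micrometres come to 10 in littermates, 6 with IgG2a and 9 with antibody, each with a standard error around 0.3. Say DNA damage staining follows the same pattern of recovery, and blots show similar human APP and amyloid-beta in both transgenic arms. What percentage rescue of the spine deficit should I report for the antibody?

Report 75% rescue of the spine deficit. The IgG2a mice are 4 spines per 10 micrometres below littermates, and the antibody mice recover 3 of those, so the calculation is (9 − 6)/(10 − 6). Propagating the three standard errors gives roughly 10 percentage points, or an approximate 95% confidence interval of 55 to 95%, with the twelve mice per group as the replicates.

Could the antibody simply have turned down the Thy1-driven transgene, weakening the cause of the deficit? That would show as less human APP and amyloid-beta in the treated arm. Both are similar between arms, so reduced expression is not a plausible explanation for an effect this large. The parallel recovery in DNA damage staining fits protection despite a comparable amyloid burden.

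The results sentence will read: "Anti-HMGB1 rescued approximately 75% of the cortical spine deficit relative to IgG2a, with densities of 9 versus 6 spines per 10 micrometres, compared with 10 in non-transgenic littermates (standard errors about 0.3, n = 12 per group)."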